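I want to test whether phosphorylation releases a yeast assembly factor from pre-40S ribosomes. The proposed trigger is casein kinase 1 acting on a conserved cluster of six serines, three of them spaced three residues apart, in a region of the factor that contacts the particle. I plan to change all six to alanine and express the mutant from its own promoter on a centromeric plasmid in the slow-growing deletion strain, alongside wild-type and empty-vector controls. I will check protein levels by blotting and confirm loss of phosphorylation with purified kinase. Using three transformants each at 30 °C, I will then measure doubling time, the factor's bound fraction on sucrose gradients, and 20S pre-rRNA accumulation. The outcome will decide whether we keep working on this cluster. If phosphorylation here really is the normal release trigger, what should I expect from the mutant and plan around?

Your model predicts retention, more 20S pre-rRNA and slower growth for a protein that binds normally but cannot be phosphorylated. Is the six-alanine mutant that protein? You are removing six hydroxyls from a region that touches the particle, so you may also be loosening the contact. A severe loss of binding would resemble the deletion. A moderate loss could allow loading and function while making the release trigger unnecessary, and the two effects could cancel on your gradients. Neither blotting nor the kinase assay would expose that.

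You could therefore get a normal-looking mutant under a correct hypothesis. How likely that is cannot be calculated, although limited experimental evidence shows that a full cluster mutant can appear wild type while a subset blocks release.

I would make subsets from the start, since fewer substitutions stand a better chance of preserving binding. The three serines spaced three apart match the casein kinase 1 pattern, so test that alanine triple, its overlapping pairs and the other three serines beside the full mutant. Include a glutamate triple, which should relieve a true block if the mimic works. Let the whole panel decide whether you continue.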